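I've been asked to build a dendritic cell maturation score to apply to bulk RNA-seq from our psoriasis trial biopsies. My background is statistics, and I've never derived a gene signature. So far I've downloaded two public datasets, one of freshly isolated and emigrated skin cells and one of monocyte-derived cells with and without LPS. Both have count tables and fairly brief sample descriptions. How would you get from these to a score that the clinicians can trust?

I'd build a simple, unweighted score from genes that rise in both datasets, and put most of the effort into showing that it reflects dendritic cells in whole skin.

First, check the original papers for donors, cell types and time points, and confirm the labels with PCA. If the skin samples are CD14+ cells from healthy dermis, prefer ones also sorted as CD1c+ in both groups. CD1c-negative macrophages tend not to emigrate, so cell mix can masquerade as maturation. This isn't settled, so check whether macrophage genes such as F13A1 and FOLR2 dominate the apparent decreases, and if so give the LPS data more weight.

Analyse each dataset separately in edgeR or limma-voom, blocking on donor where paired. Keep genes rising at least twofold in both, at 5% FDR. The overlap reduces LPS-specific and isolation effects.

Next, use public psoriasis single-cell data to remove genes substantially expressed by keratinocytes, T cells or other lineages. Otherwise you'll mostly measure inflammation. Aim for 15 to 40 genes detectable in biopsies, expecting candidates such as LAMP3 and CCR7, though even these aren't exclusive. If few survive, derive the list directly from the single-cell mature dendritic cell cluster.

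Average the genes' log-expression z-scores, using baseline means and standard deviations. Use singscore instead if samples must be scored individually. Either will mix maturation with cell abundance, so report a general dendritic cell score alongside.

Validate in an independent cohort, where lesional skin should score higher and fall with effective treatment, and compare against random expression-matched gene sets. Lock everything before unblinding. Agreement with DC-LAMP staining in 20 to 30 matched biopsies will probably persuade clinicians most.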